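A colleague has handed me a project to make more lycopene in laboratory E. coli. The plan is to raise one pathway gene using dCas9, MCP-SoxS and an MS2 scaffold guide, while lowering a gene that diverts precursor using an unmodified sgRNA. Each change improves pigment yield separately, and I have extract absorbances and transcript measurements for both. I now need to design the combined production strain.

Most people would simply put the two working guides into one strain. I expect that could cost me much of the activation, because an unmodified sgRNA apparently beats the scaffold guide to dCas9, whatever it targets. Pigment might still rise from the knockdown and hide the loss.

My main change will be to move the knockdown spacer onto the activator's MS2 scaffold. Bound downstream of the promoter, it should repress even with SoxS attached, which I will confirm by qPCR. The activating site stays about 81 bases upstream of the transcription start. Both guides will now draw on MCP-SoxS, so I must supply enough, and I will use moderate, low-leak guide expression to avoid saturating dCas9. Simply making more dCas9 would probably help only partly and could harm growth.

Experience elsewhere is mixed, so I will measure both transcripts with neither guide, each and both induced. I will repeat this with a targetless version of the repressor. If inducing that lowers the pathway transcript, I will reduce repressor expression and make sure the real knockdown remains sufficient.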